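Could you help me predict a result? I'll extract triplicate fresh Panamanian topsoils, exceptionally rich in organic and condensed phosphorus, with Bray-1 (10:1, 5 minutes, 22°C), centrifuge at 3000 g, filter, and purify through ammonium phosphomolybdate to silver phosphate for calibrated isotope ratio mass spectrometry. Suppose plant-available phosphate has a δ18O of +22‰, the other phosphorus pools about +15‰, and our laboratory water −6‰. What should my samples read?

The main thing to size up is phosphate made by hydrolysis. A cleaved monoester keeps three original oxygens and takes at most one from water, giving roughly +10‰ before fractionation, while pyrophosphate gives roughly +12‰. Lowering your result by 1‰ therefore needs about a tenth of the recovered phosphate to arise this way, or 0.5 mg P/kg if the available pool is 5 mg/kg.

Bray-1 contains only 0.025 M acid, partly neutralised by fluoride and soil. At 22°C, most esters and condensed phosphates survive such acidity for weeks or much longer, against your minutes of contact. Even 500 mg/kg, all exposed and with a one-month half-life, would yield only about 0.04 mg/kg in five minutes. Fluoride also inhibits acid phosphatases, and phosphate itself exchanges negligible oxygen with water under these conditions.

The phosphomolybdate step is more demanding, because it uses stronger, often warm acid for hours and can cleave condensed phosphate. However, it acts only on what passes into the filtrate. Most of those large pools should remain in cells or on solids, and much of the dissolved organic phosphorus resists acid. A small downward shift is plausible, but several per mil would require dissolved labile phosphorus approaching half the phosphate concentration.

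I would expect about +22‰, probably within 1‰, with any bias slightly low. Filter promptly, and given your unusually rich soils, carry one split through both extraction and precipitation in oxygen-18-enriched water. Agreement with the ordinary split would confirm negligible hydrolysis.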